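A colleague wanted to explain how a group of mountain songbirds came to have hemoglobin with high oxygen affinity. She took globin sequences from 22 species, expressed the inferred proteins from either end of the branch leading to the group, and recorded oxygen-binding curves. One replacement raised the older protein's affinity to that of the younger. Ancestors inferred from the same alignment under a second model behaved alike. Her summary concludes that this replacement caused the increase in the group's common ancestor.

The binding curves support sufficiency, but the conclusion also assumes a date. If several sampled birds evolved this residue independently, a thin tree could push those events back into their shared ancestor. The residue would raise affinity either way. Switching models leaves the same species missing, and even correct ancestral affinities can accompany an incorrect list of mutations.

The main revision is to fill in the tree. She should retrieve all usable globins from genomes and transcriptomes, concentrating on early splits within each lineage and on the group's nearest relatives. She should then reconstruct the phylogeny and both proteins again, examine the site's probabilities at each node, and tally its origins. Carriers confined to scattered young clades would point to later gains. No species count guarantees safety, so she should check whether the assignment steadies across progressively larger subsets.

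Whichever replacements then fall on the branch should be tested, singly and together, in the revised older hemoglobin. Her candidate may prove right. For now, the summary should state that it can produce the increase in this background and that its timing rests on the species sampled.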